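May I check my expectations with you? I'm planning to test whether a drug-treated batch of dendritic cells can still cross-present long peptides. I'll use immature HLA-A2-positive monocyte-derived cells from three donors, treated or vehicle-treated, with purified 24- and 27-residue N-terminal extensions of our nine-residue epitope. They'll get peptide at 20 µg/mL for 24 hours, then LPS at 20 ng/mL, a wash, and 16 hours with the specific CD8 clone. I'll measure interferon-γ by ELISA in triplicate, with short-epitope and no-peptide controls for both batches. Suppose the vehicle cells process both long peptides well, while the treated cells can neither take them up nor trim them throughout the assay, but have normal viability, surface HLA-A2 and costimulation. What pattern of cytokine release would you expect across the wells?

The nonamer can load directly onto surface HLA-A2, so it needs neither uptake nor trimming. With viability, HLA-A2 and costimulation intact, both batches should present it well.

Could the long peptides bypass processing too? They carry 15 and 18 extra N-terminal residues, and the class I groove is closed at both ends, so they should bind very poorly in a form the clone recognises. You'd need free nonamer to get a convincing signal. Your peptides are purified, the treated cells can't trim them, and the wash removes unbound peptide before the clone arrives, leaving little for the T cells to cleave or present to each other. I wouldn't expect that route to erase the difference.

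So the vehicle cells should give strong interferon-γ with the nonamer and clear responses to both long peptides. The treated cells should give a comparable nonamer response, with both long peptides at or near background. No-peptide wells should be low for both batches. Absolute amounts will vary among donors, but all three should show that selective loss of the long-peptide response.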